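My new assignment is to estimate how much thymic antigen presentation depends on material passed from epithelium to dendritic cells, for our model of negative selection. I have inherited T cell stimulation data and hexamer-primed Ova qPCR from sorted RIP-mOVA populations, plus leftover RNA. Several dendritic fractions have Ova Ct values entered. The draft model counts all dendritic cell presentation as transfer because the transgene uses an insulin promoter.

My estimate depends on dendritic cells making no ovalbumin, which the promoter cannot guarantee. RIP-OVAhi signal stays within mature medullary epithelium, but RIP-mOVA signal spans presenting subsets. Hexamers might be copying antisense RNA, although real expression remains possible.

Before fitting anything, I will prime separate cDNAs with the reverse primer for sense and the forward primer for antisense, quantify against standards, subtract unprimed background, and check sense localization in situ. Only presenting subsets without sense RNA will count toward transfer. The others stay classified as source unknown.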